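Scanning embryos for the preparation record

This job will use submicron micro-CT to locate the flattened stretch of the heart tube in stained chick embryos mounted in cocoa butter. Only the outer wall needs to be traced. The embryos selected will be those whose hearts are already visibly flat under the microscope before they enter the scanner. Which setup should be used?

1. Photograph the heart before scanning. Bare tubes can worsen blur and collapse in single-cell layers, which is when a Mylar wrap helps. This flattening precedes the scan, so no wrap will reverse it.

2. Use the normal rigid mount, unwrapped, because locating the flat stretch requires only the outer contour.

3. Apply reference-scan drift correction, which removes small shifts of the whole specimen.

4. Trace the flat stretch against the photograph, and log it as preparation damage so that nobody mistakes it for the living shape.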